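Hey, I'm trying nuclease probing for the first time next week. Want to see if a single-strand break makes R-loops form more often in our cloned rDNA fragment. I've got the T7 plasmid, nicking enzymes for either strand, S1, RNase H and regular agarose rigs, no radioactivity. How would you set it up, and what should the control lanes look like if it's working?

I'd compare unnicked, template-nicked and nontemplate-nicked plasmid, with one nick downstream of the promoter. Nicking releases supercoils, so confirm it, then linearize everything, leaving the nick off-center.

Transcribe 1 µg of each for 30 minutes at 37 °C, alongside no-polymerase controls. Split for mock or RNase H treatment (5 units, 30 minutes), clean up, then digest with S1 for 15 minutes. Also try both enzymes together to catch transient gaps. Run on 1% agarose with no-S1 lanes.

Titrate S1 first (try 0.1 to 10 units), because it also cuts opposite nicks. No-S1 lanes should remain uncleaved, and no-polymerase lanes barely cut. R-loops give a slow smear that S1 removes, probably strongest with the nontemplate nick.

RNase H should erase S1 sensitivity on unnicked DNA. With a nontemplate nick it can increase cleavage, because the displaced strand may fold on itself, leaving the template exposed. This depends on sequence, so check for a sharp fragment ending at the nick plus a downstream smear.

If background dominates, skip S1 and compare transcription-dependent mobility shifts, with and without RNase H.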